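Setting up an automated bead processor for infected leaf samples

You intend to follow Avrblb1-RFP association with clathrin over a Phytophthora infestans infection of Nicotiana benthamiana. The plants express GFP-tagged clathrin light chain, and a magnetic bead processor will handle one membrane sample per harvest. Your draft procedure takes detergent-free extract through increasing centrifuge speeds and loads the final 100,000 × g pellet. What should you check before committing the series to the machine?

Check which pellet reaches the beads. Avrblb1 co-purifies with clathrin mainly from material that sediments at 30,000 × g. If your procedure discards that material on the way to 100,000 × g, expect weak effector bands even when the processor works perfectly. Blotting the input will not reveal the loss, because both crude pellets show clear bait and effector bands.

1. Homogenise a weighed amount of leaf in cold, detergent-free buffer and filter it. In parallel, prepare bait-expressing leaves containing an RFP-tagged protein that stays outside host cells.

2. Spin at 1,000 × g for 10 min, then spin the supernatant at 16,000 × g for 40 min. Include both spins, as they determine what the next pellet contains.

3. Spin the cleared supernatant at 30,000 × g for 1 h. Keep this pellet as the main sample and resuspend it gently without detergent.

4. If you also want a complete protein inventory, spin the remaining liquid at 100,000 × g for 1 h and give that pellet its own well. It still yields some effectors and many host proteins.

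5. Pre-clear each suspension with 20 μL of control beads for 1 h.

6. Remove those beads and incubate the suspension with 20 μL of anti-GFP beads overnight at 4 °C, off the instrument if it cannot hold that temperature.

7. Wash and elute, making sure that the processor's wash buffers are also free of detergent.

8. Blot eluates from equal tissue amounts for RFP, GFP, and endoplasmic reticulum, Golgi and chloroplast markers. Crude pellets contain these markers and even extracellular effector, so score association only when the eluate retains bait and Avrblb1 while the markers and extracellular control are undetectable.

With one sample available per harvest, load the 30,000 × g pellet at every time point.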